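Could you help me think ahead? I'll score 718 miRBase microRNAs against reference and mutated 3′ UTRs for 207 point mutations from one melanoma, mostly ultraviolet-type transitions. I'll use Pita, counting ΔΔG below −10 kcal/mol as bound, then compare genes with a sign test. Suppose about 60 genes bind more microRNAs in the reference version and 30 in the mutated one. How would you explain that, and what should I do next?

A 60:30 split (two-sided p of about 0.002) suggests that the mutations tend to weaken predicted binding. That fits ultraviolet chemistry: C-to-T changes, appearing as C-to-U or G-to-A in the transcript, remove strong G:C pairs.

Could Pita's cutoff create the skew? It determines which borderline sites count, but applies equally to both versions. Losing G:C pairs weakens duplexes in any energy model, and improved accessibility usually offsets this only partly, so other reasonable settings should change the counts while preserving the direction.

The mutation spectrum is therefore a sound explanation, without requiring selection. Next, score random UTR mutations matched for substitution and trinucleotide context to see whether your skew exceeds that baseline.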